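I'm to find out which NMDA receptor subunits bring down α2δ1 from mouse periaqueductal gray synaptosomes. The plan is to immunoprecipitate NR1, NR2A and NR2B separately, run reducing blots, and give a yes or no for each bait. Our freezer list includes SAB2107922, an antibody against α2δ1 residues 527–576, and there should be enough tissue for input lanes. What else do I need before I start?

Above all, I need the antibody against α2 residues 1–15, Sigma C5105. In this material, our stock antibody detects α2δ1 with NR2A but largely misses it with NR1 and NR2B, although all three carry it. I would end up calling a shared association NR2A-specific. A strong input band wouldn't warn me, since it only shows that the antibody sees some α2δ1 in the starting extract.

For the preparation, I'll put about 800 µg of synaptosomal protein in 2 mL of 50 mM Tris-HCl, pH 7.5, 50 mM NaCl and 1% NP-40 with protease and phosphatase inhibitors. I'll sonicate twice for 10 seconds and solubilize overnight, all at 4 °C. Each bait gets precipitated alongside control IgG. Then I'll elute in reducing 2× Laemmli buffer for 10 minutes at 100 °C, run 12% gels and transfer to 0.2 µm PVDF.

Every precipitate gets the N-terminal antibody, and I'll look for α2 near 150 kDa. I can confirm with the δ1 antibody HPA008621. Reduction separates the chains and δ1 is much smaller, so I must keep the bottom of the membrane.

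If I also use our internal antibody and it disagrees, I'll reload the eluates to equal, unsaturated N-terminal signals and probe with the internal and δ1 antibodies. If the internal signals even out, I can load more or stay with the N-terminal antibody. If the gap persists with δ1 present, I'll score by the N-terminal and δ1 signals. If δ1 is absent, I'll verify the N-terminal band before calling an association. Without enough eluate for that check, I'll score by N-terminal signal above control IgG.

Today's job is to order C5105 and HPA008621, with enough to cover all three baits and their controls.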